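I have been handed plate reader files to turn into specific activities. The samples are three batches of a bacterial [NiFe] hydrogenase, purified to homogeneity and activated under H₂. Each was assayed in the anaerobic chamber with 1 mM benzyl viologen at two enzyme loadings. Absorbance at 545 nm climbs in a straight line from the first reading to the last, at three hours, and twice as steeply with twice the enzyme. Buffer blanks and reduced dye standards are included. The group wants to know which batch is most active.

Do these slopes fairly represent the enzyme? I would doubt it with a cleared cyanobacterial extract, where dye reduction can stop within about half an hour despite anoxic handling. Small inhibitors or residual oxygen carried along in the lysate are the likely reasons, and other extract components can reoxidize the dye. For that material I would desalt anaerobically and then add 2.5 mM reduced glutathione.

These batches are pure protein, however, so no lysate enters the wells. The traces agree, with no lag, no fading, and a rate proportional to loading. I have no reason to ask for new preparations, and an ordinary linear fit will do.

I will fit each trace and subtract the buffer blank's slope. Activity in µmol H₂/min/mg is that corrected slope per minute × well volume in mL ÷ (2 × absorbance per mM × mg enzyme). The standards supply the absorbance per mM, and the 2 accounts for two viologens reduced per H₂. Then I will rank the batches, showing both loadings and stating the temperature and gas composition.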